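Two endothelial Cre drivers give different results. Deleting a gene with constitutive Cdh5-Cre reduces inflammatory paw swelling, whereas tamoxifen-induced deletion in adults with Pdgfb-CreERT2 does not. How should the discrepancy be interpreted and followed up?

The leading explanation is deletion in blood cells. Constitutive Cdh5-Cre is active in embryonic hemogenic endothelium, so many or most adult leukocytes carry the deletion, whereas adult Pdgfb-CreERT2 induction largely spares them. I would hold off calling the phenotype endothelial, especially if myeloid cells express the gene.

Four other explanations deserve attention:

- Inducible deletion may be incomplete in the relevant vessels. Pdgfb-CreERT2 activity varies among adult vascular beds, and it largely misses lymphatic capillaries, which affect edema clearance. A stable protein may also outlast the deletion.
- Constitutive Cdh5-Cre (JAX 033055) also recombines in dorsal root ganglion neurons, which promote swelling through CGRP and substance P. Other strains and alleles may differ, so check your cross.
- Lifelong loss may alter vascular development, changing swelling without any ongoing requirement for the gene.
- Tamoxifen may alter inflammation and mask a difference. Treat Cre-negative littermates identically, allow three to four weeks of washout, and include Cre-only controls.

First confirm that the effect sizes really differ, since significance in one experiment and not the other doesn't establish that. Then sort paw endothelium, neutrophils and monocytes from both lines and quantify loss of the floxed exon, plus protein if possible. Lung endothelium or a reporter alone can overstate deletion in the paw. If sensory neurons express the gene, also look for its loss in NeuN-positive cells in lumbar dorsal root ganglion sections.

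The decisive experiment is reciprocal bone marrow transplantation between constitutive knockouts and controls, with same-genotype transfers alongside. Allow about eight weeks and verify chimerism with CD45.1 and CD45.2.

- If protection follows knockout marrow, the effect is hematopoietic, and LysM-Cre is a reasonable next step.
- If it stays with the knockout host, suspect endothelium, sensory neurons or radioresistant cells such as mast cells. Use Cdh5-CreERT2, typically with 75 mg/kg tamoxifen daily for five days in adults, and verify that neurons are spared. Protection would point to inadequate Pdgfb coverage, while protection only after neonatal induction would suggest a developmental role. If neither protects, try Tie2-Cre (JAX 008863), which targets embryonic endothelium and blood but spares dorsal root ganglion neurons. No protection despite comparable endothelial deletion would implicate neurons.
- If both chimeras are partly protected, both compartments probably contribute.

If transplantation is impractical, go straight to Cdh5-CreERT2. Vav1-iCre is a useful complement, although it can also recombine in some endothelium. In either case, measure Evans blue leakage and leukocyte infiltration alongside paw thickness to separate permeability from recruitment.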